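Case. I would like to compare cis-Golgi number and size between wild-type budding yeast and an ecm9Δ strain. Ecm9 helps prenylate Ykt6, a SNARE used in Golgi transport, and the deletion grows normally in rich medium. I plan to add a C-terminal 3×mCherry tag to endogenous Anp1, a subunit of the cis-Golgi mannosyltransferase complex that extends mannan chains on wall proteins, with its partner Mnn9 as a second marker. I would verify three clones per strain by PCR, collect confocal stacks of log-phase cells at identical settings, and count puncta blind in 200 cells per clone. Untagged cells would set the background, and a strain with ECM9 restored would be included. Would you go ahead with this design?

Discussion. The comparison requires a fluorescent punctum to mean the same thing in both strains. Blind counting, fixed settings and independent clones deal with observer bias and clonal accidents, while log-phase sampling limits differences in growth state. Those concerns can be set aside.

Aggregation of a triple mCherry tag is possible, but a constant artefact would affect both strains alike. The more serious question is whether the tag and the deletion interact. Anp1 builds wall mannan, and a bulky fusion could weaken it slightly without troubling wild-type cells. The deletion plausibly weakens the same process, since Golgi enzymes depend on SNARE-mediated recycling to stay in place. From background knowledge, the ECM genes were also named for cell wall phenotypes. Two tolerable defects could therefore combine into a sick cell with an abnormal Golgi that the untagged deletion never has.

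Nothing planned would expose this. Normal growth in rich medium describes the untagged mutant and says little about its reserve. PCR confirms integration only, and all three clones would share the problem. Restoring ECM9 would cure the combined defect, making the artefact look specific. Mnn9 belongs to the same complex, so its agreement would offer little reassurance.

Even a harmless tag leaves a related difficulty. If impaired recycling lets this complex escape towards the vacuole, cisternae would become dimmer and appear fewer and smaller at a fixed threshold, with no actual change in the organelle. Both failures are risks rather than established facts, but they are credible enough to make these markers a poor foundation.

The design should not go ahead unchanged. The primary marker should be an early Golgi protein outside the mannan pathway that is recruited from the cytosol, such as Grh1 carrying a single monomeric fluorescent protein, with Anp1 demoted to a secondary readout. Before imaging, each tagged strain should be compared with its untagged parent in both backgrounds for growth and calcofluor white sensitivity, and any fusion that selectively worsens the deletion should be discarded.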